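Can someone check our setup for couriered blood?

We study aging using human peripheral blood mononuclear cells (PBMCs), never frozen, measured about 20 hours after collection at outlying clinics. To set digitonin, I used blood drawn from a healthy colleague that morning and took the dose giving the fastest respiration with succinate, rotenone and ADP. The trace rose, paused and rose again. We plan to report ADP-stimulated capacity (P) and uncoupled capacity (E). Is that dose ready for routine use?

That second rise is the giveaway. PBMCs respond biphasically under those conditions, and the dose producing the fastest rate is too strong for the full protocol, where it drives E beneath P. Your courier delay adds to the problem because storage makes cells more sensitive to digitonin. Recalibrate using the expectation that healthy PBMCs have E close to P on saturating complex I and II substrates.

1. Hold healthy control blood for the same 20 hours, keeping all work within 24. Load at least 5 million cells/mL into each 2 mL chamber.
2. Assign one dose per chamber, below your old peak. A typical series is 2, 3, 4, 5 and 6 µg/million cells. Titrating without ADP gives a single, lower peak that helps with bracketing but still needs validation.
3. Incubate with digitonin, pyruvate and malate for about 15 minutes. Supply ADP, glutamate and succinate, and record P.
4. Increase FCCP gradually to find E, watching for overshoot. Use no oligomycin, or at most 50 nM, because it can suppress E.
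5. Finish with rotenone and antimycin A, and deduct the remaining rate from both values.
6. Adopt the dose with E/P nearest 1 and both rates high, usually 3–6 µg/million cells. This is the deciding step. P lagging E suggests incomplete permeabilization, E lagging P suggests excess, and a decline in both means excess regardless of ratio.

Once recruiting, flag any run where either capacity is under 80% of the other, and disclose exclusions. Some illnesses may truly limit phosphorylation, so repeat odd samples at nearby doses without tuning them to equality.

The evidence is limited to one laboratory, whose runs contained oligomycin. The mechanism is unknown, as is whether cytochrome c testing catches the problem. Check the pattern in your own dose series whenever the lot or conditions change.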